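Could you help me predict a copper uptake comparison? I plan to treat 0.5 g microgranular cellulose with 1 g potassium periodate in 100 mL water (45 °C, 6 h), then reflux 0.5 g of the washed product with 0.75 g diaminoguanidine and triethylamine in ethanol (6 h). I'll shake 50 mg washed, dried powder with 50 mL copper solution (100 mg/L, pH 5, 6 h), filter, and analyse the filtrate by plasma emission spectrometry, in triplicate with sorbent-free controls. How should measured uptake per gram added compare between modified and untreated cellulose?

The modified cellulose should take up considerably more copper per gram. As rough estimates, expect tens of mg/g, against a few mg/g or less for untreated cellulose. Each flask contains 5 mg of copper, so the most you can measure is 100 mg/g.

Untreated cellulose offers mainly hydroxyl groups, which bind copper weakly at pH 5. Periodate opens the glucose rings to give aldehydes, and diaminoguanidine condenses with these to form hydrazones. Although the guanidine core will be largely protonated, the neighbouring nitrogen donors can chelate copper.

Ring opening does raise the question of whether some sorbent could dissolve and carry copper through the filter, making uptake look low. That generally takes extensive oxidation and prolonged heating in water. You have about 1.4 moles of periodate per glucose unit, but six hours at 45 °C should oxidise this crystalline material only partly. The reflux is in ethanol, diaminoguanidine can crosslink the chains, and washing removes soluble fragments before you weigh out the 50 mg. Any dissolution costs you mainly synthetic yield and should not alter the comparison.

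Calculate uptake as the control concentration minus the sample concentration, multiplied by 0.050 L and divided by 0.050 g. Each 1 mg/L decrease therefore equals 1 mg/g. Untreated cellulose may be barely distinguishable from the controls, while the modified powder should give a clear drop.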